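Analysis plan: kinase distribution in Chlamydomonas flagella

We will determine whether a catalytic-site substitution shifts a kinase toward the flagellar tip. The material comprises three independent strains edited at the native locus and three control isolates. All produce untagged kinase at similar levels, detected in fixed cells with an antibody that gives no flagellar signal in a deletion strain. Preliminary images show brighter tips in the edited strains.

Accumulation seen only in a mutant can come from a fluorescent tag that self-associates where an overproduced fusion becomes crowded. That possibility would call for repeating the comparison with an unrelated monomeric tag. Here the kinase carries no tag and is labeled only after fixation, so we will compare genotypes directly.

Blind to strain, we will measure mean intensities and calculate (tip − background)/(shaft − background). We will average within strains and treat strains as replicates. An increase clearly exceeding between-strain variation will be reported as an effect of the substitution on localization.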